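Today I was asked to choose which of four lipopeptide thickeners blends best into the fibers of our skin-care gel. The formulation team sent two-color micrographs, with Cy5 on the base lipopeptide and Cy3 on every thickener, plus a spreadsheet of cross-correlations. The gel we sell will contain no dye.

My winner might owe its place to the labels, since identical tagging can perturb different molecules unequally. I cannot know for this family without remaking each blend with the dyes exchanged. If means move as much as candidates differ, or the order changes, the pictures cannot choose.

Either way, I will decide using undyed fibers. I want circular dichroism that departs from the composition-weighted average of the pure ingredients, together with mass spectrometry showing the two ingredients' deuterium exchange kinetics converging in D2O. Agreement earns a qualitative recommendation.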